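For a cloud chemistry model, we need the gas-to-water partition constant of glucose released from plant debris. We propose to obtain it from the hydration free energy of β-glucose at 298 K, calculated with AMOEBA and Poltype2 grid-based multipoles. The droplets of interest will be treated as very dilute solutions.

Production runs will use unscaled gas-phase quadrupoles on the hydroxyl oxygens. Poltype2's stock factor of 0.7 makes hydration about 4–5 kcal/mol less favourable than −25.5, the prevailing reference, which is itself open to question. That shifts partitioning over a thousandfold. Unscaled values degrade diffusion in concentrated solution, so drying droplets above 0.5 mol/kg would need validation against measured diffusivities. After verifying the file's factor, we will run both settings under matching conditions, reverting to 0.7 only if it gives about −25 or if 1.0 is several kcal/mol too negative.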